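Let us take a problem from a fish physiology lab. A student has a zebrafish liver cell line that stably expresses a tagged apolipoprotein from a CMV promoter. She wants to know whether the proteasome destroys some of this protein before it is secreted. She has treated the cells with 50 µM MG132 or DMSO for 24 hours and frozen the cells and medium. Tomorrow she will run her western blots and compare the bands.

A hasty reading would take a weaker band as ruling out the proteasome. Yet CMV does not guarantee constant synthesis. Long, high-dose MG132 can lower transgene mRNA enough to reduce protein severalfold in both cells and medium. The evidence is narrow, and some systems show increases, so she must check. She should run RT-qPCR on each blotted condition, with DNase, controls lacking reverse transcriptase and stable reference genes. If transcript and protein both fall, the blot cannot settle her question. She should then measure turnover with a short chase under milder treatment.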